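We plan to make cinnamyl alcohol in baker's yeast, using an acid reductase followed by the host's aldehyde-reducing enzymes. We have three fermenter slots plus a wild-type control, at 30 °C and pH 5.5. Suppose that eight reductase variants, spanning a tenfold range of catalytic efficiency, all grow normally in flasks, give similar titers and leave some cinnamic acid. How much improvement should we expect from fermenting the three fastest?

You would be testing only the most forceful settings of one step. Useful output often peaks well short of those, because extra drive also feeds unwanted reactions. Chemists meet this when attaching small antibody fragments to lipid vesicles: harsh reduction frees the intended attachment site but probably opens an internal bond too, so less of the correctly anchored product forms.

Your drive is reductase activity, and your opening for side reactions is cinnamaldehyde. If it forms faster than the yeast clears it, it can injure the cells, and the lower flux in flasks may hide that. You could get no improvement, or a loss, while your best producer stays in the freezer. For your yeast this is a suspicion, drawn from thin evidence in a diol pathway.

Still, a much less efficient enzyme can look ordinary in flasks and win in a fermenter, so don't count leftover acid against it. Estimate activities from kcat and Km, then run the best flask producer, the slowest variant that maintains flask titer, and one filling the largest activity gap. Follow alcohol, acid, biomass and, if possible, aldehyde. If overload matters, lower activity should improve both growth and conversion.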